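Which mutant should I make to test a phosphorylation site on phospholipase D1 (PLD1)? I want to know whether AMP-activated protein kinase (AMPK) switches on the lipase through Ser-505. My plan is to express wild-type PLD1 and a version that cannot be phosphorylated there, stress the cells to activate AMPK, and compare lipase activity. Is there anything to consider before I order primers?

Best answer: The usual choice is alanine, but anecdotal evidence suggests that S505A loses basal lipase activity. An inactive enzyme fails to respond whether or not phosphorylation matters. Glutamine at this position blocks AMPK phosphorylation and activation by glucose deprivation while keeping basal activity close to wild type. Assay your mutant unstimulated beside wild type and empty vector, subtract the vector signal, and compare at matched expression before interpreting a lost response. Alanine remains the default at other sites, with that same check. For Ser-505, order primers for S505Q.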